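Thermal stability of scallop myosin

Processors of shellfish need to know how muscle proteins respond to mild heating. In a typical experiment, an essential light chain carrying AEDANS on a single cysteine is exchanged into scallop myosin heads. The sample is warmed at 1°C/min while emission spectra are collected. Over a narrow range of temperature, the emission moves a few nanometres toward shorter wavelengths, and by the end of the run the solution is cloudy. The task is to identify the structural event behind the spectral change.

Cloudiness makes burial in aggregates an attractive explanation, but a released light chain supplies its own environment for the dye and can emit further to the blue than a bound one. Evidence for this comes from one myosin system, so check it for scallop.

First record unheated spectra of the labelled chain, both free and bound, in the same buffer. Excite at 365 nm and calculate L = I450/I535. The difference predicts the signal from release. If the free chain has the higher L, dissociation can give a blue step. If the spectra match, dissociation alone cannot.

Next, heat the free chain by itself. A flat trace suggests that the step requires the complex. Repeat the scan of the heads with an equal mass of αB-crystallin, looking for delayed clouding with an unmoved step. Spin cooled aliquots at 140,000 g for 20 minutes and examine the supernatants on gels for light chain without heavy chain.

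If these checks agree, and calorimetry at the same heating rate supports the domain assignment, report probable release accompanying regulatory-domain unfolding. Their order remains unresolved.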